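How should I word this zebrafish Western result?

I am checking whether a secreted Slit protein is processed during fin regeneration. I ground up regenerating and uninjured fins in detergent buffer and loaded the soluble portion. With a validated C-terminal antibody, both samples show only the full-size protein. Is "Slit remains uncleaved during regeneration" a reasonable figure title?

Write "No C-terminal fragment was detected under our extraction conditions," since untested recovery leaves cleavage unknown. In fly embryos, that fragment appears around 80 kDa without collagenase in some hands, but in others rarely appears until collagenase reveals it around 40 kDa. The disagreement is unexplained, and fish need their own check. Look at both sizes and any predicted size, and seek an N-terminal fragment. Then examine dissociation medium and hot SDS extracts of the pellet. Test matrix retention with and without collagenase before claiming either degradation or no processing.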